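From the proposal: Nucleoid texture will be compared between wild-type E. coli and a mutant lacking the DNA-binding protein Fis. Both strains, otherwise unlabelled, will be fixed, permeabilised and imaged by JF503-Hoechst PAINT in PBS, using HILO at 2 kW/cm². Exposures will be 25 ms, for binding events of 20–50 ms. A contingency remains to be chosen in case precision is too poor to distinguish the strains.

Colleague's comments: A reader's first thought will be that the exposure wastes signal, but 25 ms is already well matched to those events.

The unexamined assumption is that an ingredient which the mechanism doesn't require has nothing to offer. In fluorescence imaging, the bathing solution may change an emitter's brightness even when something else controls its appearance and disappearance. This is probably an effect on the dye's local environment, and its size must be measured for each case.

Here, PBS leaves both strains less sharply imaged than they could be. Using it for both makes the comparison fair, but extra blur shrinks any fine-scale difference between them, and you could wrongly conclude that Fis has no effect.

The contingency, which I would promote to the main method, is 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl. Make it fresh, correct the pH to 8.0 with the MEA already dissolved, and omit oxygen scavengers. Rhodamine–Hoechst probes blink without it, but give more photons in it, and yours should improve from about 18 to 12 nm. Binding times are comparable to those in PBS, which answers the objection that a thiol would add blinking of its own.

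Include a pilot on one set of cells in both buffers, with fixed settings and three washes at the exchange. Report photons, precision before merging, event duration and the stability of the localisation rate. Then acquire both strains in the complete Tris–MEA recipe.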